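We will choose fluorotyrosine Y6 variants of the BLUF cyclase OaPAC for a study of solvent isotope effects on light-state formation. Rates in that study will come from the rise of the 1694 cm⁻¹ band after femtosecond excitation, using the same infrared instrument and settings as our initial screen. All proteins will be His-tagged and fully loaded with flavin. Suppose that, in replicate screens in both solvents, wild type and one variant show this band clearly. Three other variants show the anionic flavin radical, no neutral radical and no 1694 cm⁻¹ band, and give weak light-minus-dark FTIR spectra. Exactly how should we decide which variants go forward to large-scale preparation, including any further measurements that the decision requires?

The case for exclusion rests on a missing band, so the issue is whether the screen could miss something the isotope study could use. After excitation, the flavin accepts an electron from Y6, proton transfer gives the neutral radical, and recombination leaves the rearranged hydrogen bonding reported at 1694 cm⁻¹. The three doubtful variants reach the anionic radical. They therefore absorb the pump and undergo electron transfer, which, with full flavin loading, disposes of empty protein or failed excitation as explanations.

Beyond that point, they may simply recombine to the dark state. They might instead form a little light state, or form it after the measured time window. The weak FTIR differences leave room for this, because continuous illumination can accumulate a product of low yield. It would be an overclaim to call these proteins photochemically dead. Neither possibility, however, supplies a rise that can be fitted on this instrument at these settings, and preparing more protein does not increase the yield per pulse.

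A shifted product band is also conceivable, but the absent neutral radical and weak steady-state response give it little support. Water absorption near the carbonyl region is a more practical concern, yet wild type and one variant show the band clearly in both solvents. Replication makes a single bad measurement unlikely, and the tag is common to successes and failures. Cyclase assays or slower spectroscopy would address whether the other three can signal, but no outcome would make their rates measurable by the specified method.

Take forward wild type and the one variant with a reproducible 1694 cm⁻¹ band in both solvents. Leave out the other three, recording them as showing no detectable light-state rise under these conditions. No further measurements are required. I am confident in this selection because the screen directly tests the study's own readout.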